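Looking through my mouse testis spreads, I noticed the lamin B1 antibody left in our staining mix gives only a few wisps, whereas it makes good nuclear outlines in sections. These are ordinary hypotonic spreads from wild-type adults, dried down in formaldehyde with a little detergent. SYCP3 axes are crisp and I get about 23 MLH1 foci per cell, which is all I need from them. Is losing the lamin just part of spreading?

Yes, that is expected. Hypotonic swelling, detergent and drying rupture the nuclear envelope and disperse much of the lamina, leaving a few wisps, while the synaptonemal complex and its associated proteins stay on the slide. Sections are fixed with the nuclei intact, so they keep their outlines, which also shows that your antibody works.

Crisp SYCP3 axes and about 23 MLH1 foci per cell are just what you want from wild-type adult males, so keep the protocol as it is. You can leave lamin B1 out of the next mix to save antibody and free a channel. If you ever want to examine the lamina itself, use sections or formaldehyde-fixed tubule squashes, which preserve nuclear shape.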